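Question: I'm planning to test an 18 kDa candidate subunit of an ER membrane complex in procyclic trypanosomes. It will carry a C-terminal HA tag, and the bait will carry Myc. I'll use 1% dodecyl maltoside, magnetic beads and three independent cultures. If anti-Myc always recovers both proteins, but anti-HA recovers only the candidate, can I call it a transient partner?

Best answer: You would be letting one negative test overrule positive evidence. If some authentic cases lack the property being tested, they fail however often you repeat it. Drug-site mapping has this problem: excess drug is expected to block labelling by a light-activated analogue, yet real sites can stay labelled, possibly because the analogue binds more tightly.

Your equivalent is a stable subunit wrongly demoted to a visitor. True members can co-precipitate in a single direction, perhaps through buried tags or dissociation during capture, though neither explanation has been tested. Not every lab sees this, so find out directly.

Run candidate and bait side by side on native PAGE, with an untagged extract to reveal the roughly 720 kDa band that anti-HA can give by itself. Reproducible co-migration plus a specific forward pull-down supports membership. If the candidate's band is absent, your detergent may have stripped it off. Titrate downward from 1% before calling it merely associated, and try the other terminus only if the band stays absent.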